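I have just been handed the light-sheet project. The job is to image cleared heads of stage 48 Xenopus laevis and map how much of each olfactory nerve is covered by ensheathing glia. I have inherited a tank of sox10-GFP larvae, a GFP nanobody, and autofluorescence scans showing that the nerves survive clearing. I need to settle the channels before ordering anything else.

What would green actually represent? In this nerve, sox10-GFP tends to mark a few round cells near the surface, and nobody knows what they are. Boosting GFP does not reveal the sheath, and changing microscopes cannot change which cells express it. I could end up mapping a well-wrapped nerve as nearly bare.

So I need a vimentin antibody. It should reveal the fusiform wrapping cells, on the order of 300 per nerve, including the deep ones. I will add a nuclear dye and electroporate dextran nasally about three days before fixing.

My reference will be 300 µm horizontal slices from tissue fixed for one hour, stained at 1:250 for two nights at 4°C. Whole heads may need longer, so I will check penetration against those slices.

I will score coverage where vimentin-positive processes surround axons in anterior, middle, and posterior cross-sections. An outer sleeve alone could be fibroblasts, and cytoskeletal staining will understate full cell outlines.

Other groups have had mixed results, so my first samples will carry both labels to test this.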